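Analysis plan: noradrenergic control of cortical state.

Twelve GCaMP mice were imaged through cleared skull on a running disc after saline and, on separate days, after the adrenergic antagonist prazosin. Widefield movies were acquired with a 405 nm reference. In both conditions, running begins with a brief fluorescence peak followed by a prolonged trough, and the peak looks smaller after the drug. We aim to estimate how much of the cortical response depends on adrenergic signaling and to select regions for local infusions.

Add a matched GFP-only cohort, given both saline and prazosin, before estimating any drug effect. Through cleared skull, changes in light absorption by blood can generate a peak and trough at running onset without a calcium indicator. Prazosin also acts on vessels, so a smaller peak could reflect an altered artifact. The 405 nm reference cannot be presumed to remove this, because its absorption and sampling depth differ from those of the imaging light.

1. Preparation. Controls for the existing data will have cleared skulls. Any follow-up will use glass windows in both groups where possible. Glass is expected to remove most of the fast artifact while leaving the trough.

2. Matching. The cohorts will share expression pattern, optics, task, dose and injection timing.

3. Processing. One pipeline will correct all movies and compute ΔF/F = (F − F0)/F0, with F0 measured before onset. Regional averages will use bouts of comparable speed, since the drug may change running.

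4. Validation. Corrected GFP traces should be flat during the peak and trough windows under both treatments. Residuals will be reported as remaining artifact, and any correction trained on GFP will be evaluated in held-out animals. Evidence that 405 nm correction can fail comes from one laboratory, so we will retain ours if it passes.

5. Estimation. For each region and window, we will calculate:

Drug effect ≈ (GCaMP prazosin − GCaMP saline) − (GFP prazosin − GFP saline).

Intervals will come from resampling mice, keeping their sessions paired, and then onsets. Because the cohorts differ in brightness and background, only effects clearly beyond the GFP change will qualify a region for infusion.

6. Confirmation. Movement-matched contrasts within one treatment will be favored as supporting evidence, since they should share much of the artifact. The leading region will be checked with electrophysiology or two-photon recordings of cell bodies.

If controls cannot be obtained, we will report a change in fluorescence of undetermined neural origin and postpone site selection.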